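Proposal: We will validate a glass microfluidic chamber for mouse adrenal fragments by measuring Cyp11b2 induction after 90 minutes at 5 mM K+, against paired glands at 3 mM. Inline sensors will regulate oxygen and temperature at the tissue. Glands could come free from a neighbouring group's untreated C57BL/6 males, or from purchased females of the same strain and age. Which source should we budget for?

Review: Hypoxia is the standard objection to small chambers, but you are regulating oxygen supply. My concern is that a biological response serves as the test of an instrument. Unless the material is already known to give that response outside the body, a negative result can't distinguish faulty equipment from unresponsive tissue.

The free glands don't meet that requirement. In conventional perifusion, male fragments show no detectable induction under this stimulus, though the evidence is modest and the cause unresolved. Your chamber could behave differently, but I suspect you would see nothing and spend months redesigning a sound device.

Budget for females, whose fragments roughly double Cyp11b2 on a conventional rig. Start with about six eight-week-olds for the chamber and six for ordinary perifusion at 37°C and 0.15 mL/min. Give both sets potassium-deficient food overnight, since the reference method does so, albeit without a test of its value. The conventional arm should show a shift of about one cycle, and the chamber can then be judged by how closely it matches.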